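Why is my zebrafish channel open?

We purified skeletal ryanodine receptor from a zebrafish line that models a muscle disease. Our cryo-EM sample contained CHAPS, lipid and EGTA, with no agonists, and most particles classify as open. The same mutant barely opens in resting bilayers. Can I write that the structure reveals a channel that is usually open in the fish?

No, because your preparation may be supplying the stimulus. CHAPS with lipid can tip a sensitized receptor open without shifting wild type visibly. Freeze wild type using the same detergent, buffer and support, and process it identically. Also record both under gentle stimulation, such as 2 mM ATP at 40 nM free calcium, which exposes differences that resting traces miss. If the mutant leads in both assays, report that it opens more readily, without claiming an open probability in fish. This bias is known from one mammalian mutant, so your controls must establish it for zebrafish.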